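A crystalline drug can have a Raman marker band in the same position as its melt. In (S)-ibuprofen, the aryl C=C band lies at 1609 cm⁻¹ in the usual crystal, but at 1614 cm⁻¹ in both the melt and a crystalline precipitate recovered after the sodium salt dissolves in hydrochloric acid. Going by that band alone, you would report crystals as amorphous. Be alert whenever a drug separates from supersaturated solution and your assignment rests on one band or on a droplet-like shape.

The band misleads because the precipitate is a different crystal form, missing from the reference set. A shift away from your reference crystals argues only against the forms you measured. This overlap is known from dried material, so that form might arise during collection or drying rather than in the liquid.

Shape is a separate trap. Early droplets are amorphous, yet equally round, wet particles from the opaque halo around a dissolving tablet contain crystalline material within about 20 minutes. The likely explanation is that crystals grow inside droplets and preserve their outline. These spheres differ spectrally from the dried precipitate, so they need not share its marker band.

To check your own material, take early and late wet aliquots, sampling turbid liquid and any halo or precipitate separately. Examine the same particles by full-range Raman against a melt reference, and between crossed polarizers while rotating the sample. If particles with the melt's marker band show birefringence or extra or sharper peaks, stop relying on that band and confirm by powder diffraction.

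Comparing whole spectra with salt, crystal and melt references is a workable way to spot unfamiliar forms. Include the C–H region at 2850–3100 cm⁻¹, which flags both the precipitate and the spheres. Overlaying second harmonic generation (SHG) on Raman images also distinguishes crystalline spheres from liquid ones. Rotate the laser polarization, because crystals can look dark in some orientations. SHG detects only noncentrosymmetric crystals, so it misses many racemates. For those, or without SHG equipment, polarized microscopy or diffraction is the first thing to try as a routine test of order.

The marker is not always wrong. The liquid droplets in hydrochloric acid match the melt across the whole spectrum. However, the misleading form can also turn up in dried precipitate from acetate buffer, mixed with the usual crystal. This one drug does not tell you how common the problem is, so run the check on any new compound or medium.

If the whole spectrum matches the melt and a suitable test finds no order, call the material amorphous under those conditions. If you have only one band and a round shape, leave the form unassigned.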